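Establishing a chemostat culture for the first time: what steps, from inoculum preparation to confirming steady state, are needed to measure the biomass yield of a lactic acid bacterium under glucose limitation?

Start with defined medium containing 2 to 5 g/L glucose and a dilution rate of 0.1 per hour, well below maximum growth rate.

- Calibrate pumps and the pH probe, then sterilise, adding glucose and vitamins separately.
- Inoculate at 2 to 5% with an exponential culture from one colony.
- Hold optimal temperature and pH (often 6.5, using NaOH), stirring at 200 rpm under nitrogen.
- Start feeding as batch growth ends, at 50 mL/h for 500 mL.
- After five volume changes, confirm that OD and lactate vary under 5% across three samples, one residence time apart.
- Measure washed dry weight and glucose, filtering samples immediately.

Yield is biomass concentration divided by feed minus residual glucose, corrected for dilution by base. Confirm glucose limitation by halving feed glucose, which should halve biomass.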